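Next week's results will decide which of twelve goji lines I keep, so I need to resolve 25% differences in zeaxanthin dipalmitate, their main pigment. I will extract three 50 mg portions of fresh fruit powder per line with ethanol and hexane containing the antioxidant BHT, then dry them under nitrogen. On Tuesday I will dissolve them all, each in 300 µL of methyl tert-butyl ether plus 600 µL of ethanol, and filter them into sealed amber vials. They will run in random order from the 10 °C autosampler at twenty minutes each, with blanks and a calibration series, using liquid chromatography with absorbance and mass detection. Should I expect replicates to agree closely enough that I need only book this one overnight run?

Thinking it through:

Thirty-six extracts at twenty minutes each take twelve hours, and blanks and standards bring that to about fifteen. With three portions per line and 5% scatter, the standard error of a difference between lines is about 4%, so a 25% gap is clear. At 20% scatter it becomes 16%, and the ranking is unreliable. Much therefore depends on whether the last vial still resembles the first.

The pigment can oxidise or isomerise, but BHT, amber glass and cooling should keep that small overnight. The ether is volatile, yet sealed, cool vials pierced once should lose too little to concentrate the samples. Ethanol could exchange with the palmitate esters, but that needs a catalyst, and little should reach a filtered hexane extract.

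Staying dissolved is less certain. Zeaxanthin dipalmitate is a long, rigid molecule with both hydroxyls capped by saturated sixteen-carbon chains. It dissolves well in the ether and poorly in ethanol, which makes up two thirds of the mixture. If the fruit holds around a milligram per gram, each vial contains roughly 55 µg per mL, alongside other lipids. That could pass through the filter at room temperature, become supersaturated at 10 °C, and crystallise over hours. The needle would then sample a depleted liquid, and both detectors would read low without showing breakdown products. The richest lines would lose most, compressing the differences that matter. Random order would merely turn that loss into disagreement between replicates. I don't know the solubility in this exact mixture, so I consider this a credible risk, though far from certain.

I would not count on the single night yet. Before Tuesday, prepare an extract of the reddest fruit exactly as planned and inject it fresh and repeatedly over fifteen hours at 10 °C. Keep a second session booked unless its peak holds within about 5%, so that you can store the extracts dry and frozen and dissolve a few at a time just before injection.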